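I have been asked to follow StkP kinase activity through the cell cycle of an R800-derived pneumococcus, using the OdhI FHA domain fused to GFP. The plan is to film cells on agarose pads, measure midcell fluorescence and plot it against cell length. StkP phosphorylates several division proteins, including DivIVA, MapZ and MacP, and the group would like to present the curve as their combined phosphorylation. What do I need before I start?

What stands out is that one binding domain is supposed to speak for several substrates. In pneumococcus, this sensor's localized signal depends on phosphorylated DivIVA, so my apparently general reporter rests on one protein.

Comparing the sequences around the threonines won't tell me what else it sees. Exchanging the DivIVA and MacP motifs leaves DivIVA recruiting the sensor more weakly, while MacP recruits nothing detectable despite being phosphorylated. Residues outside the motif contribute to recruitment too. A kinase deletion is no help either, because it removes all these phosphorylations together.

I need one strain per candidate, with that protein's phosphoacceptor threonines changed to alanine. I'll confirm on an anti-phosphothreonine blot that the other substrates remain phosphorylated, then image each strain beside wild type with identical settings. I expect the DivIVA mutant to lose most or all of its midcell signal and the others to change little. That identifies the required phosphosite, although recruitment could run through a partner.

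I'll build those strains first and label the curve as recruitment that depends on DivIVA phosphorylation.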